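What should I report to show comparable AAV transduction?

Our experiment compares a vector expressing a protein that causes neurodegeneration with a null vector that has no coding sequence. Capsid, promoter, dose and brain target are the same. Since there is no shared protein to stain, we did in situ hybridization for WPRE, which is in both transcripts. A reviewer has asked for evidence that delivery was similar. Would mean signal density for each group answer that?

Report anatomical coverage, and add tissue vector DNA from a time before degeneration if the reviewer wants quantitative equivalence. Density would probably suggest a shortage of null vector even after perfect injections.

The reason is that cells seem to handle the two RNAs differently. A protein-coding message spreads through the soma, whereas one lacking a reading frame generally yields faint specks. Expect the null to look weaker even when it is dosed higher and the other vector has depleted the neurons.

To obtain coverage, compare pilot slides with uninjected tissue and pick a threshold that retains individual specks. On serial sections, enclose the zone where labeled cells occur. Divide the area of that zone within your target by the target's full area. Thresholded pixel area won't work, since it favors filled cells. Keep animals with dim but well-placed label, and don't adjust outcomes for intensity.

Tell the reviewer that this approach is reasoned from limited evidence, and include close-ups with a nuclear counterstain to show whether your constructs follow the pattern.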